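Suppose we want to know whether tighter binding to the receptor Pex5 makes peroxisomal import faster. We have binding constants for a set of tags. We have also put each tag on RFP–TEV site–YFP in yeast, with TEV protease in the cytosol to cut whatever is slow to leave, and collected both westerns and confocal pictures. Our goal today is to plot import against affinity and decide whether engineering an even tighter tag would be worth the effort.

Build your import axis from where the red fluorescence sits. Draw the peroxisomes from the yellow channel, subtract background, and divide their mean red brightness by that of the cytosol. Call that B. Now turn concentration into amount with f = Bv/(Bv + 1 − v). Here v is the peroxisomes' share of cell volume, about 0.0085 in glucose-grown yeast, so a B of 50 means roughly 30% got in before being cut.

Why not plot the intact band? Peroxisomes swallow folded proteins, partners and all, so the protease can probably hitch a ride and finish its work inside. Nobody should treat that mechanism as proven, but you can check whether your bands stay alike while the red signal shifts. The blot could flatten your plot and persuade you that affinity is irrelevant. Red protein cut inside, however, stays put.

So plot f against affinity, using identical, unsaturated imaging and one protease level that leaves both pools measurable. If the best tags crowd near complete import, raise the protease for all of them before concluding that tighter binding buys nothing.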